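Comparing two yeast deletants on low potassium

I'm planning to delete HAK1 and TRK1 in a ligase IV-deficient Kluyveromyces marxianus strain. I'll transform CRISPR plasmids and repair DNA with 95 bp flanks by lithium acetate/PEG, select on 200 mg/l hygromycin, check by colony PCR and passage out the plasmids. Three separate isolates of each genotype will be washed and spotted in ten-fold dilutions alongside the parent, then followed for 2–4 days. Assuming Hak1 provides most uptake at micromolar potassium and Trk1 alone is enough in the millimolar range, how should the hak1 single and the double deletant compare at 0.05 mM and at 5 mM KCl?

Your double deletant will lack both main potassium importers, so I would first consider whether you can recover it. Such cells tend to be hyperpolarised and more sensitive to cationic drugs like hygromycin. The plasmid's resistance marker should offset much of that, and nonspecific uptake supports growth when potassium is plentiful. Adding roughly 100 mM KCl during recovery, selection and passaging should get you isolates without favouring suppressors. This affects construction rather than the final comparison.

Background potassium matters mainly at 0.05 mM. Ordinary yeast nitrogen base supplies about 7 mM, and agar can add enough to help the hak1 single, so use a potassium-free base with purified agar or agarose. Carry-over from washed cells should support only a few divisions, giving at most a haze in the densest spots.

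On your assumptions, both deletants should grow poorly or not at all at 0.05 mM while the parent grows, with any residual Trk1 activity giving the single a slight edge. At 5 mM they should separate clearly: the hak1 single should resemble the parent, while the double should remain severely impaired, since nonspecific uptake generally needs tens of millimolar potassium. A 100 mM plate should confirm that all the spots were viable.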